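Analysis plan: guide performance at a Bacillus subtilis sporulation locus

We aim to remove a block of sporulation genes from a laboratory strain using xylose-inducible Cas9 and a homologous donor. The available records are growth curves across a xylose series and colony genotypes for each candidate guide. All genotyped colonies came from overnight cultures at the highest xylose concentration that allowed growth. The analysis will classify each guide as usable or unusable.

These genotypes arise under a dose chosen for sustained growth, which may supply too little Cas9 for weaker guides. Cells can survive considerably more for a short time. Guides without deletions will therefore remain unclassified until retested. We will expose washed, previously uninduced cells for one generation to about five times the growth-arresting xylose concentration, staying below the Cas9-free parent's limit, and then plate without xylose. Because this dose is not an established optimum, we will compare survival and confirmed deletion frequency at several doses against uninduced and mildly induced controls.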